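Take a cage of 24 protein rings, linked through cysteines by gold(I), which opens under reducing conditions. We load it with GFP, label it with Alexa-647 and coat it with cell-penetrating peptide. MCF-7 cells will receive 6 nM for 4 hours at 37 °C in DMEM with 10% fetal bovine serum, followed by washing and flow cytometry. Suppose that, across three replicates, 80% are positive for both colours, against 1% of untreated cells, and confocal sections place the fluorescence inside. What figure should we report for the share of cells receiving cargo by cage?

The gold–cysteine links are sensitive to thiols, so we should consider whether the cages could open in the medium before reaching the cells. That would require enough reactive thiol to break many links within 4 hours. DMEM supplies cystine, the oxidised form, and 10% serum adds roughly tens of micromolar free thiol at most, largely on albumin, where it is poorly accessible. This is far milder than the millimolar glutathione of the cytosol, so we expect most cages to stay closed outside. Any GFP that did escape would be at nanomolar levels and would enter cells poorly on its own, making it an unlikely source of widespread double labelling.

The two colours show that cage protein and cargo reach the same cells, and the confocal sections place them inside. We should therefore report that about 80% of cells received cargo by cage, alongside the 1% background and the spread across the three replicates. Subtracting background gives essentially the same figure for uptake.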